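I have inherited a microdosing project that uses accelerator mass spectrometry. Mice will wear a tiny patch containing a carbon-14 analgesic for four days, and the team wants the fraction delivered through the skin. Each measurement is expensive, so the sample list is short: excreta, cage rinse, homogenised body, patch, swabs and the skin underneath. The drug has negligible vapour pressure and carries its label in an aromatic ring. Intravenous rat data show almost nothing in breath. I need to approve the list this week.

However sensitive the instrument is, it only sees carbon that I collect. This is still absorption by summation, and anything oxidised to CO₂ will be absent from every sample on the list.

Do the rats excuse that? No, because mice may metabolise the drug differently. Vapour pressure describes only the parent, and a ring label is no guarantee. A cheap oral mouse run wouldn't set a ceiling either. With a small dose on skin, something like a quarter of absorbed label can leave in breath. That figure has little evidence behind it, so I need my own measurement.

Here is what I will request.

1. Each mouse goes into its own sealed, flow-through glass chamber that separates urine from feces, with the patch guarded against grooming.
2. Outgoing air passes through two isopropanol traps for organics and then two 1 N sodium hydroxide traps for CO₂, all on ice.
3. We replace traps at 4, 8, 12 and 24 hours, then daily through day four. We assay each separately and shorten the interval if label breaks through to the second of a pair. At this sensitivity I also need undosed mice, since ordinary breath contains carbon-14.
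4. I add urine, cage rinse, feces, gut contents, tissues, remaining carcass, CO₂ and exhaled volatiles. Washed skin from under the patch is listed separately as potentially absorbable.
5. I look for 90–110% recovery and compare any gap with the amount absorbed, because drug left in the patch could make a poor balance look respectable.
6. I check evaporation with a patch in an empty chamber, confirm CO₂ by precipitating barium carbonate, and compare the trapped percentage with the radiochemical impurity level.

If a full four-day pilot with this patch and dose shows negligible exhalation, I can save money on traps afterwards. Until then, they belong in the budget.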